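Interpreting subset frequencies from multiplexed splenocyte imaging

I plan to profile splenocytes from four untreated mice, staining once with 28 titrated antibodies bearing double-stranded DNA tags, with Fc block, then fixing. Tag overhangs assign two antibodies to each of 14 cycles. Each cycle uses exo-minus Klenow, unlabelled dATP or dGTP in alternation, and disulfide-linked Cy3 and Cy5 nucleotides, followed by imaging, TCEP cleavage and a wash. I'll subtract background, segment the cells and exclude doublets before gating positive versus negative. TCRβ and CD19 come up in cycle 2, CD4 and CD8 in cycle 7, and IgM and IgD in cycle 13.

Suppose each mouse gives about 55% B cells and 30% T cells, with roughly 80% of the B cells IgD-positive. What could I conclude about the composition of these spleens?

The late markers depend on tags surviving many rounds of chemistry, so the first question is whether polymerase errors accumulate. Exo-minus Klenow cannot proofread, but omitted nucleotides halt extension, and each tag advances only a short distance. At an illustrative 1 to 2% loss per cycle, roughly 80 to 90% of tags would remain in step at cycle 13. Turning bright IgD-positive cells negative would take a severalfold loss, which also fits poorly with 80% of B cells scoring positive.

TCEP does more than release the dyes. It reduces antibody and cellular disulfides, leaving thiols that could capture dye from the next cycle's nucleotides, and it can reversibly quench Cy5. However, fixation anchors the antibodies before any reduction, the DNA tags tolerate TCEP, and washing removes it before fresh dye arrives. Captured dye should be largely released at the next cleavage. Any remaining background would have to approach the brightness of abundant lineage markers to shift these gates, which is unlikely.

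The staining and handling steps could also misassign cells, through Fc binding, fixative masking of epitopes or signal shared between neighbours. Fc block, staining before fixation and doublet exclusion address these respectively. Washes might detach some cells, but B and T cells are counted together in cycle 2, and later losses would have to be substantial to alter the IgD fraction much.

The results would therefore support an ordinary composition for untreated mouse spleen: about 55% B cells and 30% T cells among the analysed splenocytes, a ratio near 1.8 to 1. IgD-positive B cells make up about 44% of the total, consistent with a predominantly mature, naive follicular population. The other B cells probably include marginal zone and immature cells, while the remaining 15% of splenocytes need other markers for assignment. These figures describe proportions of recovered cells rather than absolute numbers per spleen.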